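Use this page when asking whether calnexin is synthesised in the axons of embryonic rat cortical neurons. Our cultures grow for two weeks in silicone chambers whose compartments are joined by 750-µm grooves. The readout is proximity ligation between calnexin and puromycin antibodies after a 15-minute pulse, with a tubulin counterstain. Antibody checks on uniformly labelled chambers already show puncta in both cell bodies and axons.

1. Restrict puromycin to the axonal compartment, held at lower volume against leakage. Long grooves and brief pulses are insufficient, because somatic labelling can generate distal puncta within 15 minutes.
2. Fix immediately and inspect the cell bodies. Labelling there means isolation failed.
3. Reverse the dosing and volumes in sister chambers. Somatic puncta confirm uptake, while axonal puncta reveal crossover.
4. Include inhibitor-pretreated axons to define background. Claim local synthesis only when axonal dosing exceeds background with cell bodies unlabelled. Exceeding crossover as well strengthens the claim.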